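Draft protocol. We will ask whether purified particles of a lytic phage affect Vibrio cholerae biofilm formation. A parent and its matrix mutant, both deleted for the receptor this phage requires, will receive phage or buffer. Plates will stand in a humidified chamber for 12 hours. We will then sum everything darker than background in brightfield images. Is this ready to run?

Comments. Evaporation is the usual worry, but the humidified chamber covers it.

Scoring by silhouette can credit the wrong objects whenever another process makes similar shapes. With phage and a matrix mutant, that brings to mind the large aggregates that follow lysis, inflate the mutant's score and mask its defect.

Those aggregates require the phage to lyse cells, however. Neither strain has the receptor, so the phage cannot infect them, and purified particles bring no lysate along. The ordinary analysis is appropriate, and you can proceed.

1. Inoculate both strains at equal density, and add phage or the same volume of buffer.
2. Image all wells at 12 hours with identical settings.
3. Apply one threshold, sum the signal, and compare treatments within each strain.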